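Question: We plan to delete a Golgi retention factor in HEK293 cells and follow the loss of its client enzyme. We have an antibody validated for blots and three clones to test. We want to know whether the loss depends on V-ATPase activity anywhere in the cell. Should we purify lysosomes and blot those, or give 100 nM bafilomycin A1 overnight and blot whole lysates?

Best answer: You would be inhibiting a pump that serves several compartments. That causes trouble when the combined effect is assigned to just one of them. Overnight bafilomycin stops lysosomal digestion, but it can also preserve a poorly retained enzyme in the Golgi, apparently by preventing departure. Rescue therefore doesn't locate the normal site of destruction.

Your question, however, covers the pump anywhere in the cell. Stalled exit may well occur, but it counts as pump dependence just as stalled digestion does. Purified lysosomes would tell you about destination, which you aren't asking.

Use bafilomycin and whole lysates. Run parental cells and all three clones with drug or vehicle, load equal protein, and compare full-length enzyme. If the drug closes much of the gap between knockout and parental cells, report that the loss depends on V-ATPase activity.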